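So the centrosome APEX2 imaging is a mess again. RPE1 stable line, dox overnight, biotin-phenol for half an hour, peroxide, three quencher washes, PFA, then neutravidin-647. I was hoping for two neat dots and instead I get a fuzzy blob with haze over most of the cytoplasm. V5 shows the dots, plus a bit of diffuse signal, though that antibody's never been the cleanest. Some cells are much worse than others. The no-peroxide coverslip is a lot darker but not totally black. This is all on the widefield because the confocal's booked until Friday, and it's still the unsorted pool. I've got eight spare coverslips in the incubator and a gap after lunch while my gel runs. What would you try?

My best bet is overexpression in the unsorted pool, with excess APEX2 labelling the cytoplasm. That fits the variation between cells and the diffuse V5. Labelled soluble proteins also diffuse away during the reaction, and widefield adds haze.

Assuming the spares are already induced, I'd keep the biotin-phenol at 500 µM for 30 minutes and use 1 mM peroxide:

- Label two coverslips each for 15, 30 and 60 seconds. Dunk them in fresh quencher, then fix one of each pair immediately in PFA and give the other the usual washes.
- Keep one without peroxide and one without biotin-phenol. Similar faint signal in both is probably endogenous mitochondrial biotin or neutravidin background.

Co-stain for V5 and pericentrin, and take z-stacks at fixed exposure without saturating the centrosomes. If haze tracks V5 and dim cells have neat dots, expression is the problem. If shorter pulses or faster fixation improve the centrosome-to-cytoplasm ratio, diffusion contributes.

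If the spares are uninduced, use them for an overnight dox titration instead, at 0, 1, 10 and 100 ng/mL in duplicate.

Save the slides for Friday's confocal. If lowering dox still leaves a mixed population, sort for low expression or pick clones. If even dim cells stay hazy with short pulses, try titrating the biotin-phenol down, in case excess radicals are spreading the label. Even a good line will give a biotin spot somewhat larger than the V5 dots.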